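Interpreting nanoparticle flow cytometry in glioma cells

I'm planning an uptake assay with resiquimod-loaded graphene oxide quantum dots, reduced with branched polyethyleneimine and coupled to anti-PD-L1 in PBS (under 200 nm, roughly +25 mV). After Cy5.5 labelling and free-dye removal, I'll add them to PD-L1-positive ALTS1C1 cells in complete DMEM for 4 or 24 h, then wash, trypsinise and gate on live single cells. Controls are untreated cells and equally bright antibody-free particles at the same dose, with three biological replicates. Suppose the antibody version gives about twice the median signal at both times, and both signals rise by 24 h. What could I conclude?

The obvious reading is that the antibody roughly doubles uptake, with particles accumulating over time. Flow cytometry also counts particles stuck outside cells, however, and cationic dots are sticky. To explain your result, that surface pool would have to survive washing and trypsin and dominate the signal. Trypsin strips much protein-bound material, both preparations share the cationic coating, and 4 to 24 hours allows extensive endocytosis, so this is unlikely. Matched brightness and live-cell gating exclude labelling differences and dead-cell staining. The reading therefore holds: antibody coupling gives about twice the cell-associated material, probably mostly internalised, consistent with PD-L1 targeting though not proof of receptor specificity.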